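When you see a signal, what exactly have you found? Inject cells loaded with a radioactive metal into a mouse, and a scan may show its skeleton lighting up. But dying cells spill the metal, which settles in bone, so you overestimate how many cells arrived there.

Or place antibody-secreting cells in tiny open particles that capture their output. During loading, antibody wanders through the shared liquid and sticks to other particles, crediting cells that secreted nothing. In both cases, the thing detected has parted from the thing of interest.

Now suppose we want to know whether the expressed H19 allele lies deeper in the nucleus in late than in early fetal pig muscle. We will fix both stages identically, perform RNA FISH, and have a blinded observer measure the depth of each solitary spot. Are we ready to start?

Our gene corresponds to the injected or secreting cell, and its RNA to the metal or antibody. If RNA gathers elsewhere, a change in its destination could look like a moving gene. We cannot say in which direction. Nor can we borrow the remedies used in those fields, which mop up stray material, because we must first learn which spots are strays.

In fetal pig muscle, roughly three of every four single H19 spots are distant from both loci. Migration is the probable explanation, although fixed images cannot show it. So at each stage, secure the RNA signal with tyramide, denature, and probe the locus in a second colour. Check whether spots consistently fall within about a micrometre of an allele. Until they do, report only the depth of the RNA.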